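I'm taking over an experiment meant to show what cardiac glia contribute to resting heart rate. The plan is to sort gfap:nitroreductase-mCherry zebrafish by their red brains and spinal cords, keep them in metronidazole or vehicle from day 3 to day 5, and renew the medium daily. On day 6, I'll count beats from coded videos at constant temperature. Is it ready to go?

The sorting step tells me that cells outside my target carry the killing enzyme. When an intervention reaches intended and unintended targets alike, an untreated control shows only their combined effect, however carefully I measure it.

Those red brains will be sitting in the same drug as the hearts. A rate change could come from damaged central circuits, and I'd report it as a function of cardiac glia. So the delivery needs changing.

Injection into the caudal vein can ablate the cardiac population without detectably reducing the retinal one, which lets me keep this line. I'm tempted to say that so small a volume would be diluted to nothing, but the heart probably encounters it still concentrated. I'm also tempted to say that a brain-penetrant drug must kill in the brain, but that confuses access with dose.

I'll keep the treatment window, substitute drug and vehicle injections, and titrate down to the least that depletes the heart. I'll image the retina, brain and cord as well. Eight larvae per group should reveal cardiac loss, but showing sparing takes more. I'll size that comparison as 16 × (standard deviation / smallest important difference)², and check that the retinal confidence interval excludes unacceptable loss.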